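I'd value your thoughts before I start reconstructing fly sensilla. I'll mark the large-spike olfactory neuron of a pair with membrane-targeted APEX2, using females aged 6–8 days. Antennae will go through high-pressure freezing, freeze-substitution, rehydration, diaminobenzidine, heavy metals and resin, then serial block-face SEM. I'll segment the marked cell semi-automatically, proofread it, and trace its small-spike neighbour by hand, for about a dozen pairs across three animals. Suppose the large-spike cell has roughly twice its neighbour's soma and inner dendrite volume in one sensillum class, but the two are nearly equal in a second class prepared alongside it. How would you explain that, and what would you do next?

The two cells in each pair differ in more than identity, since only the large-spike neuron expresses APEX2, carries diaminobenzidine and is segmented semi-automatically. Shrinkage during processing should largely cancel between neighbours, but these one-sided effects would not.

Expression could enlarge the marked cell, or reaction product could push its apparent boundary outward. Doubling a volume, however, requires about 26% more diameter in a soma, or 41% in a dendrite of fixed length. For a soma roughly 3 µm across, that means nearly 400 nm on every side, whereas deposit spread in already fixed tissue is more plausibly tens of nanometres. Such an error could matter for fine outer dendrites, but hardly for these compartments. Gross swelling from expression should also appear in the second class, which carries the same marker. Its near equality argues against this, unless the drivers differ greatly in strength or labelling happens to offset a naturally smaller cell.

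The two segmentation methods could likewise place boundaries differently, or cut off the inner dendrite at different points. With proofreading and shared landmarks, the discrepancy should be roughly a few percent to ten percent, and it would affect both classes. It could blur a slight asymmetry but would not create a twofold one in only one class.

The likeliest explanation is therefore a real, class-specific difference in size asymmetry. A larger neuron, with lower input resistance and larger currents, plausibly produces the larger extracellular spike. The next step is to confirm that the ratio holds in each animal, extract surface areas and dendritic calibres, and record from both classes in matched females. The prediction is a larger spike amplitude ratio in the unequal class. Hand-tracing a few marked cells, or marking the small-spike partner instead, would refine the ratio, but reconstruction need not wait for that.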